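When does a count of labelled cells stop being a count of one cell type? At a larval zebrafish tail wound, the macrophage reporter mpeg1:mCherry also marks some neutrophils. Tallying red cells overestimates macrophages however sharp the images are, and it takes a separate neutrophil reporter to expose the excess. Any census based on one label can be padded in this way where its exclusivity has not been tested.

Consider a case from spinal cord research.

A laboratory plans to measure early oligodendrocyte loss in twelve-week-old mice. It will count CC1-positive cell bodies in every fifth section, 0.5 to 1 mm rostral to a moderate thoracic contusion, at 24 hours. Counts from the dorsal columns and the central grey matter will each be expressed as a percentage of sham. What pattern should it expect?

The comparison assumes that the label has the same membership in both conditions. If another population gains it in just one, the newcomers offset real losses.

CC1 stands where the red reporter did, and neurons stand where the neutrophils did. The grey matter count is therefore liable to be too high. It could show a mild loss, no loss or even a gain, suggesting wrongly that oligodendrocytes there withstand injury better than those in the dorsal columns. The size of the excess has not been established.

The regional difference is a particular fact about CC1. It can label grey matter neurons near the lesion by 24 hours, while remaining usable in injured white matter and sham grey matter. Dividing by sham thus corrects nothing. The laboratory should keep its dorsal column counts, estimate neuronal labelling with NeuN in both groups, and base grey matter survival on cells that show CC1 together with the nuclear lineage marker SOX10.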